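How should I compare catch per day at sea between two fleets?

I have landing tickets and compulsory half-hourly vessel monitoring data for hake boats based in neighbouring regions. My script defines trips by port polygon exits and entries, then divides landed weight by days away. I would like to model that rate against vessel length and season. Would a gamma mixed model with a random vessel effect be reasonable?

Possibly, but check the denominator first. Even compulsory reporting can leave about an eighth of trips without a port fix at one end. Missed calls merge trips and count dock time, depressing catch rates, and flags cannot fix that. Subtract the time needed to steam into port and back out from each reporting gap. Split inbound-then-outbound tracks with enough time remaining for a stop, using distance, speed and gap thresholds tuned per port. Confirm against tickets, time both ends by travel to the dock, then recalculate your rates and fit the model.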